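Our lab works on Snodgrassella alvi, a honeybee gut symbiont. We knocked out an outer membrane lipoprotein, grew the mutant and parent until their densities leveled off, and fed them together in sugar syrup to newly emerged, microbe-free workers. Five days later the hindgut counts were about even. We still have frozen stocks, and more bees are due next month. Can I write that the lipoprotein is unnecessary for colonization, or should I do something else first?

For now, write that stationary-phase inocula competed about evenly at day five and that growing inocula were not tested. An envelope defect can fade when cultures stop growing. Your mutant may have crossed the harshest parts of the bee in that condition and divided only after settling. This possibility rests on sparse evidence from mice, so use next month's bees to check it.

1. Feed one set a mixture of exponential cultures and another a mixture of stationary cultures. This comparison decides the question. Take harvest times from separate growth curves for mutant and parent.

2. Examine both strains for altered length, width or branching in the cultures you feed.

3. Match plated doses and time spent in syrup, which could itself stress fragile cells.

4. Compute each bee's index as the recovered mutant/parent ratio over the plated ratio in its feed. Compare log indices between sets, allowing for shared cages.

5. Put some of each feed into broth to look for growth or handling costs.

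Two indices near one would support a small role at day five. If they diverge, report both and describe the defect as dependent on starting phase.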